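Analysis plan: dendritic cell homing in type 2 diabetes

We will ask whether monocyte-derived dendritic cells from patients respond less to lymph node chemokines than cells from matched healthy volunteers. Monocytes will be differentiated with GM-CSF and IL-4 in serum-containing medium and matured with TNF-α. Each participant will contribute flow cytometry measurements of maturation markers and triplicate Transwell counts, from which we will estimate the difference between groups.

Sample preparation. In healthy donors' cells, IL-4 that persists through TNF-α maturation lowers surface CCR7 by at least half and diminishes migration. Simply adding TNF-α to existing cultures would thus depress our reference group and could distort the comparison. The effect is not established in patients' cells, but we will withdraw IL-4 from them too as a precaution.

On day five, all cultures will be washed thoroughly in RPMI. They will then receive 48 hours in fresh RPMI with 10% fetal calf serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4 or IL-13.

Outcomes. The primary outcome will be CCR7 median fluorescence on live cells. CD83 will be reported beside it, since CD83 alone can mask a CCR7 deficit. The functional outcome will be the percentage of input cells crossing 8 µm pores in five hours toward 500 ng/mL CCL19, minus that sample's percentage toward medium.

Comparison. Replicate wells will be averaged to give one value per participant. We will report mean differences within matched pairs, with 95% confidence intervals, using only cultures matured by this procedure.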